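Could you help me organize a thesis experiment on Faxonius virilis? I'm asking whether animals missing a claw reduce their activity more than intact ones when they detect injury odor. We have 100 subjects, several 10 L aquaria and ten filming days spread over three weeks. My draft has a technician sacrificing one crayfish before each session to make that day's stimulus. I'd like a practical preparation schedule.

Make all your stimulus on one day. Frozen wound rinse remains effective for around a month, so ten separate sacrifices would waste animals and add donor differences to your sessions.

1. Take three donors, with both sexes represented. Chill for ten minutes and kill by midline splitting, avoiding chemical anesthetics.
2. Cut through both claw palms and three abdominal joints. Rinse each of the ten faces with 10 mL of water, collecting 100 mL per animal.
3. Mix and filter the rinses. Put twelve 25 mL tubes at −20°C immediately, which gives you two spares.
4. On filming days, thaw one tube and add 225 mL of water. This covers twelve doses, and full strength is unnecessary.
5. Release 20 mL within about 5 cm of each subject. Finish within about 3.5 hours and throw out the remainder.
6. Schedule water controls for both claw groups in all three weeks.

Frozen cue has not worked in every laboratory. Before committing your subjects, confirm that yours reduces movement more than water does, then watch whether that gap narrows.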